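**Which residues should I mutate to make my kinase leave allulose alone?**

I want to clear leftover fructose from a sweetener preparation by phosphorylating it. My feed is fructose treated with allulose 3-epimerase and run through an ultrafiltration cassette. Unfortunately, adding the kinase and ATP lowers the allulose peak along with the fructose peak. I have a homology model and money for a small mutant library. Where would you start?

**Best answer:** Your kinase may already be selective. If some epimerase crossed the cassette, removing fructose would pull allulose back into fructose, and mutating the kinase would not cure that.

Dose kinase-free permeate with fresh fructose and hold it under reaction conditions for a full run. Rising allulose means you need another way to eliminate the epimerase, followed by a repeat check. Also give the kinase pure allulose and ATP, and identify any product. Order mutants only if allulose phosphate forms where you have shown that epimerase activity is absent.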